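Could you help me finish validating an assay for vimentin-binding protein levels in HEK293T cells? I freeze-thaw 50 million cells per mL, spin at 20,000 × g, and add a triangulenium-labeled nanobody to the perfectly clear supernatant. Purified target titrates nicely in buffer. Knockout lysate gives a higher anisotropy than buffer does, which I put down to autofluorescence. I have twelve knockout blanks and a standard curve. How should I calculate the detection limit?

Hold off on that calculation. Clear supernatant still contains DNA and RNA, which can slow your free probe and mimic binding. Subtracting blanks cannot recover the lost range.

Prepare fresh lysate with 5 mM MgCl2 and no EDTA. Digest with Benzonase for 90 minutes at 37 °C, then spin. Measure the benefit against lysate incubated without enzyme, and increase digestion until background plateaus. Confirm by immunoblot that the target stays intact and soluble. Investigate autofluorescence if an offset remains. Finally, calculate 3.3σ/slope using the standard deviation of digested blanks and the slope from digested standards.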